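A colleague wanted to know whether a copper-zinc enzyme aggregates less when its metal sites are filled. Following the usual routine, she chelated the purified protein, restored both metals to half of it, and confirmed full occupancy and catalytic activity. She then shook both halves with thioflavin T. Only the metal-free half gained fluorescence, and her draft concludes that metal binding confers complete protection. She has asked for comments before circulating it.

The conclusion assumes that the halves differ only in metal content. If the protein has free cysteines, added copper can oxidize them irreversibly while occupancy and activity look perfect. In superoxide dismutase (SOD1), reconstituted material can fail to aggregate even where cell-metalated material does. The first two steps below matter most.

First, she should retain protein exactly as isolated and measure its metals, because cells often leave copper sites partly empty.

Second, she should compare thiols in that sample and both halves. The reaction contains 0.5 mg/ml protein, 3 mM freshly dissolved 5 kDa maleimide-PEG and 1% SDS, and runs for three hours at pH 7 and 37 °C. Each attached PEG slows the chain on SDS-PAGE. Buried residues may react only partly, so the as-isolated sample sets the standard, and a variant without free cysteines provides a negative control.

Third, any thiol loss calls for intact mass spectrometry, where an extra 32 or 48 Da suggests added oxygen. She should also test whether labeling returns after reduction and removal of the reductant.

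Fourth, she should challenge the reconstituted sample where the as-isolated one aggregates. For SOD1, that means shaking with a Teflon bead at 37 °C in either 1 M guanidine at pH 3 or 0.1 M TCEP at pH 7, with typical lags of 10 to 35 hours. Chelating again tests whether the inhibition reverses.

Fifth, she can credit binding if thiols survive and aggregation returns. If either test fails, she should compare as-isolated with metal-free protein and state the occupancy.

Some protection is likely real, and oxidation is only correlated with the block, which extra copper might also explain. Meanwhile, the draft should say that the reconstituted preparation gained no fluorescence during the assay, and that binding and chemical modification have not been told apart.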